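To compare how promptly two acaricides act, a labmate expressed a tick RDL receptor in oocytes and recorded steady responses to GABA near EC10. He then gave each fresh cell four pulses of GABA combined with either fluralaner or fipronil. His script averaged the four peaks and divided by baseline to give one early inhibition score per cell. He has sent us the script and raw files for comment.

The main correction is to undo the averaging, which assumes that all four responses move in the same direction. An allosteric antagonist can enhance current before suppressing it. With low GABA on unexposed fly RDL, the related drug lotilaner raises the opening peak by roughly 30% and lowers subsequent ones by a similar amount, whereas fipronil inhibits throughout. Averaging such a sequence makes an immediately active drug look weak or slow.

He should calculate 100 × drug response / last control response for each pulse, once for the peak and once for the current at the end. He should then compare the compounds pulse by pulse, beginning with whether the first peak exceeds 100%.

Support for this behavior is thin and does not establish it for fluralaner or ticks. To check, he should confirm that fipronil inhibits on pulse one and that a chirally pure inactive enantiomer stays within about 10% of baseline in fresh cells. Any potency ranking needs separate oocytes, preincubated for about 75 seconds per concentration and tested near EC50.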